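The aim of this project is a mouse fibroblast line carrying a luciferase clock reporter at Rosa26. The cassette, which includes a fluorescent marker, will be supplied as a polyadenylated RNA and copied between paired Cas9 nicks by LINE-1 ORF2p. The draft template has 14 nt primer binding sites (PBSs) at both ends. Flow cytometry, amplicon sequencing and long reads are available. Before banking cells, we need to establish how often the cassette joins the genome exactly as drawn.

**Design.** We will build a template with both PBSs at 30 nt and test it alongside the draft. ORF2p prefers poly(A) and accepts mismatched primers, so a short first-strand site (PBS1) apparently allows priming on the tail. About half of that junction's reads may be faulty despite normal fluorescence. We will avoid 50 nt sites, which can depress insertion.

**Primary outcome.** In independent transfections, we will calculate indel-free reads divided by all quality-passing reads for each junction separately. A clean second-strand junction cannot vouch for PBS1. Gel cuts and alignment windows will retain insertions of tens of bases and deletions of 40–80 bp.

**Diagnosis.** Common faulty alleles will be aligned to the complete RNA. Sequence from between PBS1 and the tail, often with an A/T run or a repeated PBS1, will suggest tail priming. Deletions will be tallied apart, and persistent errors of other kinds will prompt new guides.

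**Decision.** The length guidance comes from sparse human-cell evidence, so our own junction accuracy and insertion rates will decide. Spanning long reads will confirm an intact cassette.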